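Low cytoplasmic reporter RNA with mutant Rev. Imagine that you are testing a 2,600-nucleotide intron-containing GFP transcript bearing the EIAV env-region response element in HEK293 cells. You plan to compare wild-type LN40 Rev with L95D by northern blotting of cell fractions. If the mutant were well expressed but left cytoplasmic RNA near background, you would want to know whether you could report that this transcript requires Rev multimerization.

Reporting a requirement at this point would blame multimerization for a failure that could occur without any such requirement. In human cell lines, L95D (Wyoming numbering) disrupts nuclear localization as well as self-association. It fails even on the short mat transcript, which tolerates poor multimerization, and mislocalization is at least part of the reason. Good expression does not solve this, so repeat the experiment as follows.

1. Replace the mutant, which is the essential correction. Fuse an SV40 nuclear localization signal (NLS) to the C-terminus of L95D. This partly restores localization and brings back Mat expression without repairing self-association. You can also use E109K (LN40 numbering), which localizes normally and supports Mat while sharply reducing Gag-Pol.

2. Match the reference. Compare L95D-NLS with wild type carrying the same NLS, and compare E109K with ordinary wild type. Use equal Rev plasmid doses and include wells without Rev.

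3. Run the complete GFP transcript and mat under every condition. Both replacement mutants perform worse on longer RNAs, but there is no common cutoff, and two RNAs of equal length can behave differently. Another 2,600-nucleotide construct cannot stand in for yours.

4. Probe cytoplasmic, nuclear and total RNA, with markers for fraction purity. Together these help distinguish poor export from low abundance. Do not substitute GFP fluorescence, since protein output can look normal when export is reduced.

5. Express each mutant's export relative to its matched wild type, separately for each transcript. Expect L95D-NLS to fall somewhat short even on mat. E109K keeps more self-association than L95D, so follow a normal E109K result with L95D-NLS.

6. Compare the deficits. If the GFP transcript is below wild type and clearly more impaired than mat, report that its export depends on multimerization. If it is no more impaired than mat, leave that claim out.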